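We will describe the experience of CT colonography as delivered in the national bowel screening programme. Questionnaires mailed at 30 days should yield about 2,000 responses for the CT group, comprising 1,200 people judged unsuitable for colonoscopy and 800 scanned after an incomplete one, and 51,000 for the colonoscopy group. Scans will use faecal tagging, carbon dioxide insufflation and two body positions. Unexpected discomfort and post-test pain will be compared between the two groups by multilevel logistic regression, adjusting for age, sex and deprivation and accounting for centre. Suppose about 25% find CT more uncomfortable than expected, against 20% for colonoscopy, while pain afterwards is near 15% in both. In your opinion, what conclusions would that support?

The obvious reading is that CT colonography, as the programme uses it, is somewhat more likely than colonoscopy to be more uncomfortable than expected, while pain afterwards is about equally common. With 2,000 CT responses, the rough 95% margins are two percentage points for discomfort and one and a half for pain, before allowing for centre. The five-point gap is therefore unlikely to be chance, and a large difference in pain is unlikely too.

What might unsettle this is that 40% of the CT group arrived after an incomplete colonoscopy. A difficult first procedure could leave them braced for worse, lowering their reports of unexpected discomfort, or they might expect an easy scan and be surprised by the distension. If directly referred patients matched colonoscopy at 20%, the other 800 would need a rate of about 33% to produce the whole gap. That is possible, and it would matter if the aim were to predict how the same person would find each test.

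However, the aim is to describe the service, and these two routes are how its patients reach CT. Expectations formed during an incomplete colonoscopy are part of their real experience. Even if the subgroups differ, the pooled discomfort and pain figures remain the right summary, and removing the 800 would leave out two fifths of the respondents being described. A breakdown by route would simply show where better preparation might help most.

The straightforward reading holds. Among respondents having CT because colonoscopy was unsuitable or incomplete, about one in four find it more uncomfortable than expected, against one in five having colonoscopy, and about one in seven report pain after either test. This supports giving the programme's CT patients clearer advance information about distension and cramping.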